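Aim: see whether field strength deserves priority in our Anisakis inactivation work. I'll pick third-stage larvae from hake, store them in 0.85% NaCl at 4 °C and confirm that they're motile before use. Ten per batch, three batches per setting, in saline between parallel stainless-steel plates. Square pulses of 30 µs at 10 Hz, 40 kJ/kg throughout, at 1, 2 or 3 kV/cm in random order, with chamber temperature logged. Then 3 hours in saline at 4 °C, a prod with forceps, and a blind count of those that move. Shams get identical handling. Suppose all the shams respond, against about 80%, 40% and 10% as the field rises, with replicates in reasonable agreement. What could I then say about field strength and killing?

The detail that matters is the constant specific energy. Energy per pulse scales with the square of the field, so the 3 kV/cm batches receive about a ninth as many pulses as the 1 kV/cm batches. Every setting also deposits the same heat, enough for a rise of roughly 10 °C at most, which is harmless from a cool start and will show in the temperature log. A stronger effect at higher field therefore can't be put down to more energy, longer treatment or bulk heating.

Could scoring at 3 hours mislead me? Some still larvae might recover, and some moving ones might die later, shifting the exact percentages. To erase the trend, though, most larvae immobilised at 3 kV/cm would have to revive, or most of those moving at 1 kV/cm would have to be dying. All groups get the same recovery period and prod, and stronger fields generally make membrane damage less reversible, so timing is very unlikely to close a 70-point gap. Sampling error, with a standard error of roughly 5–9 points for 30 larvae, won't close it either, and the shams show that cold and handling don't stop larvae responding.

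I could say that, in saline at 40 kJ/kg with 30 µs pulses, killing as judged by loss of provoked movement rises strongly with field, from about 20% to 60% to 90%. Field strength deserves priority, with 3 kV/cm the best setting tested.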